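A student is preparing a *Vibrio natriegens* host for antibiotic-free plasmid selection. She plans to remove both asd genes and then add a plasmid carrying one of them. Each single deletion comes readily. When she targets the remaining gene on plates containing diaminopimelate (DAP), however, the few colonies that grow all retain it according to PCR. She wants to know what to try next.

Results like these arise when an edit kills the cells that acquire it, leaving only unedited survivors to be screened.

**1. Why might this edit be lethal despite the supplement?**

Each single mutant still makes DAP through its other isozyme. Only the double mutant depends on outside DAP for its cell wall, and *V. natriegens* appears unable to use that supply. Poor import is suspected but unmeasured, and the evidence comes from one strain background.

**2. What should she change?**

She should complement before the last deletion, since another editing method or richer medium is unlikely to help. She can give her asd1 mutant a plasmid expressing asd1 constitutively. It must be compatible with the editing plasmid and lack the guide target and homology arms. She then deletes asd2 on ordinary salt-supplemented medium, selecting for both plasmids.

**3. How can she check the outcome?**

She should use PCR from outside the arms and sequencing, because complemented mutants will not require DAP. If they appear while a parallel empty-vector edit on DAP yields none, failed rescue is the likely explanation.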